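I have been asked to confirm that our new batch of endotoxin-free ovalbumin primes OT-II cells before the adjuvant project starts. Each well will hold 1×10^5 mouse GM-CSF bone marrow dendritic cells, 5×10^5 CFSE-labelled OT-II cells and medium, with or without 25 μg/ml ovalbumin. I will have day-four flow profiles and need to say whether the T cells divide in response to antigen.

Could anything hide a real response? When CpG1826 or CL097 stays in this kind of culture, proliferation is suppressed, and a useful adjuvant can look worthless. For that experiment I would run L-NMMA and indomethacin singly and together beside untreated wells, and make the final choice in mice.

My wells contain no agonist, though, and OT-II cells proliferate in response to ovalbumin within four days without either drug. Inhibitors would only raise a response I can already detect. I will run the ordinary assay and compare CFSE dilution with the antigen-free wells.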